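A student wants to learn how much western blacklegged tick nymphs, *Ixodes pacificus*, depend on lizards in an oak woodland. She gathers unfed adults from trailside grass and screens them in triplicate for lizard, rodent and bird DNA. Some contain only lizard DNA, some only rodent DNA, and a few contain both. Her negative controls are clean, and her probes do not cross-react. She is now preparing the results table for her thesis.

Report each detection as "larval or nymphal meal, stage unresolved," and keep both hosts wherever two appear.

**1. Why can't a tick with only rodent DNA be scored as a nymph that fed on a rodent?**

The rodent may have fed it as a larva, while the assay missed the later meal. In *Ixodes ricinus*, larval host DNA can persist through two molts and be detected about as often as nymphal host DNA. A strong signal does not establish which meal it came from.

**2. How should she count a tick with both lizard and rodent DNA?**

She should count one detection for each, since these may be two real meals in unknown order. Each host's detections divided by all host detections gives its share of detected meals.

**3. What further evidence does she need?**

Nymphs collected from animals would identify nymphal hosts, and questing nymphs would reveal larval hosts. Because findings on persistence are few and inconsistent between laboratories, she should also check her species by testing adults reared on different known hosts at each stage.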